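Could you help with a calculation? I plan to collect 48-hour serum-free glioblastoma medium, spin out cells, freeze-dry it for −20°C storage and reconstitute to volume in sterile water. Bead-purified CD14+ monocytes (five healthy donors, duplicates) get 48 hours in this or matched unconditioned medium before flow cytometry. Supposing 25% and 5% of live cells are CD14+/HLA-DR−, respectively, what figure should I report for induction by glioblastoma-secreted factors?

The unconditioned medium gives your background, so subtract it: 25% − 5% = 20 percentage points. The ratio is 25/5, or fivefold.

Could freeze-drying have inactivated the secreted factors? Some loss is possible, but many cytokines and growth factors tolerate it well, and reconstituting to the original volume restores roughly the original solute concentrations. Any lost activity would also tend to shrink the difference from the matched control. A rise from 5% to 25% would itself show that plenty of activity survived, so this is no reason to doubt or adjust the figure.

Average the duplicates within each donor, subtract that donor's control value, and calculate the mean and 95% confidence interval of the five differences. Your n is five, and any significance test should be paired by donor.

Report that reconstituted glioblastoma-conditioned medium increased CD14+/HLA-DR− cells by 20 percentage points at 48 hours, from 5% to 25% of live cells, a fivefold induction over matched medium.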